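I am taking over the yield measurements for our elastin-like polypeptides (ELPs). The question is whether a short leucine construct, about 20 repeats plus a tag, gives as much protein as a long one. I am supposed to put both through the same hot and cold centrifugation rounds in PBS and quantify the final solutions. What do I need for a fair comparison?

Identical handling is fair only if both proteins come back into solution. Much longer leucine ELPs do so near 5 °C, yet one tagged 20-repeat chain, and possibly others, remains aggregated when briefly chilled after heating. I could throw mine away and blame the cells. Labs don't all agree about this behaviour, which makes my own pellet the thing to examine.

I'll warm and spin a little of each preparation, resuspend to working concentration in ice-cold PBS, and mix gently on ice for 30 minutes. After a cold spin, I'll compare both fractions with an unheated aliquot on a gel. A strong ELP band in the pellet would mean that my yield figure understates production.

For the short chain above roughly 0.4 mg/mL, a practical option is to cut the time above its transition, bench time included, and bath sonicate on ice before spinning cold. I'd confirm that recovery with another gel.

I'll keep the shared protocol if both proteins reach the supernatant. Otherwise, I'll fix the recovery before comparing yields.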